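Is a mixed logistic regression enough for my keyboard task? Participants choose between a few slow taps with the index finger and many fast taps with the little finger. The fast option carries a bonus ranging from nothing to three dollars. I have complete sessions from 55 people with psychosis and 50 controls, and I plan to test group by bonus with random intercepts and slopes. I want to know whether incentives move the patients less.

Keep that model, but first find out who picked fast tapping on every trial, even for no bonus. Whether the effort is tapping or gripping, a fraction p of such people multiplies the group's slope, in raw proportions, by 1 − p and raises its average. If they are, say, three times as prevalent in psychosis, patients can look unusually eager at zero bonus while a deficit among the others at three dollars disappears. Gaussian random effects can be a poor match for a pile of people at the ceiling.

Decide now which analysis will be primary. Next, inspect individual choice curves and mark the always-fast and always-slow people separately. Give their numbers per group with Fisher's exact test. Then estimate your model twice, once on everybody and once on those who varied their choices. From each, report the group gap and its confidence interval at each bonus, plus the change from smallest to largest.

The second estimate is selected on the outcome, so don't treat it as the corrected truth. If the two diverge, say both how common fixed responding was and how the other participants differed. The literature is inconsistent here, and only your own tally will show whether your task is affected.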